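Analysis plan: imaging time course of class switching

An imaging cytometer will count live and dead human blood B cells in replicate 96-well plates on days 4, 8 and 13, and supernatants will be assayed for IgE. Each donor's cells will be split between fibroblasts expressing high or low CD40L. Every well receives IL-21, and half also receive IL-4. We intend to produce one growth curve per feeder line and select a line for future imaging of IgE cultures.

In counts from such cultures, the effect of CD40L strength depends on whether IL-4 is present. With IL-21 alone, both lines should support similar viability. IL-4 can depress survival and expansion at just 1 ng/mL, and more severely on strong feeders. One pooled curve per line would blur these two situations.

1. We will randomise well positions and hold feeders at 4,000 per 1,000 B cells, since sparse low expressers can cost half the yield or more.
2. We will draw four curves, one for each combination, showing individual wells.
3. At each day, we will fit y = b0 + b1·A + b2·B + b12·A·B plus a donor term, coding IL-4 (A) and expression (B) as ±1. The high-minus-low difference is 2(b2 + b12) with IL-4 and 2(b2 − b12) without it.
4. We will choose using live counts and IgE at the intended harvest.

For first-week IgE work, we expect plentiful low expressers to win, although IgE secretion on high expressers may catch up late in week two. These expectations derive from few clones, so our own curves will decide. Cultures needed only for cell supply will omit IL-4.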